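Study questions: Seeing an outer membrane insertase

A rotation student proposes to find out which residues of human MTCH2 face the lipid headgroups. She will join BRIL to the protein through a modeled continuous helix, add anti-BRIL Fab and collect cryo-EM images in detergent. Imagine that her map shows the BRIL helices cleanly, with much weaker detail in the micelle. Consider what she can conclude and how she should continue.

Such maps come from averaging aligned particles, so parts that stay in register look sharpest.

1. Does clear BRIL mean MTCH2 is buildable? No. Even carefully designed fusions leave MTCH2 too blurred to model, probably because BRIL moves relative to it.
2. What gives a buildable map? Grafting the nanobody-binding loop of its relative UCP1 does, reaching roughly 3–4 Å with enlarged nanobody pMb65.
3. What should she do? She should try target-masked refinement and, if the blur persists, replace residues 203–222 with UCP1 198–218, then add adapted pMb65, NabFab and an anti-Fab nanobody before revisiting linkers.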